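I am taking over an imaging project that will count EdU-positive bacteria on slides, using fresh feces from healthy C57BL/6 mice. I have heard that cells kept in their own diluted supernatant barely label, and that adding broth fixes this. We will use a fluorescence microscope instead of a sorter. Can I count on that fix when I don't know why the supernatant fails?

Yes, I can for this material, since labeling happens before the cells reach any instrument. Supernatant alone gives essentially none, while a 1:1 mixture with reduced BHI labels nearly as well as broth. The supernatant might fail to support replication, or might contain inhibitors or competing thymidine, but the mixture works either way. It does not guarantee that every replicating taxon lights up, and my counts will describe the incubated community. I will use the mixture anaerobically with 20 µM EdU for three hours at 37°C, and score slides against clicked no-EdU controls.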